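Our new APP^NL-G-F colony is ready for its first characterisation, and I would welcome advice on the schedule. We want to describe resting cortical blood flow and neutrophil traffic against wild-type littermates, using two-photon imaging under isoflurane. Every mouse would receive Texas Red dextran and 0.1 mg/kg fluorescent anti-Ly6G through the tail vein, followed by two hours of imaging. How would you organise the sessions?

Split the injection. Give the dextran, record resting flow, and only then add anti-Ly6G to follow neutrophils. Report the deficit from the first recordings.

In anaesthetised APP^NL-G-F mice, your labelling dose increases cerebral flow within 1.5 hours, whereas no increase is detected in wild-types. Your current schedule could therefore make the colony look healthier than it is, despite identical injections.

The finding varies between laboratories, so test your colony. Take baselines in model mice, give some antibody and others the same volume of vehicle, and compare the changes over your two hours. If flow climbs more with antibody, labelling is altering the measurement.

Is the new order sure to work? You can rely on an injection having no influence on flow recorded before it. The reordered session is the first thing to try on that logic, though it is not a tested fix. It also doesn't establish that capillary blocks counted afterwards match the untreated state. Budget for the extra recording, and describe your neutrophil data as obtained after anti-Ly6G.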